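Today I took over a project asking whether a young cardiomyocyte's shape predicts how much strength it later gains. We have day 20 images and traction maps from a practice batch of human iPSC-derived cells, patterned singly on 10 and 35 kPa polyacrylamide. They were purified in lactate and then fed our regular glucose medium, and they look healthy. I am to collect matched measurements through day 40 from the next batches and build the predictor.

The customary move is to treat purification as starvation and restore glucose, but that tends to buy early size and force at the cost of later weakening and death, especially on stiff gels. Our practice batch is too young to show this. I could end up predicting who tolerates the medium. Continued lactate is the better default, possibly because it favours oxidative metabolism.

Starting around day 12, I will purify for four days in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. The cells will then simply stay in it. Around day 17, I will replate in that medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement, removing both additives 24 hours later. Feeds follow every two days through day 40.

Losses will still be heavy. My starting count is the required final count divided by retention, so 80 finishers at about one in three means 240 cells on soft gels. A pilot must set the larger figure for stiff gels.

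I will save stage coordinates and record on days 20, 30 and 40 at 1 Hz. Each recording needs a pacing check, since cells on stiff gels often beat ahead of the stimulus.

The outcome to predict will be each cell's later force over its own day 20 force, with groups summarised by geometric means. Retention goes beside it, because the disappearance of weak cells can pass for maturation.

Support for this regimen is narrow, and other groups' results vary. My pilot will therefore compare it with glucose for the whole period on both gels. Fatty acid media would need their own comparison against lactate, and any patient line would need a tolerance check, above all one with a mitochondrial defect. After that I can collect the training data.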